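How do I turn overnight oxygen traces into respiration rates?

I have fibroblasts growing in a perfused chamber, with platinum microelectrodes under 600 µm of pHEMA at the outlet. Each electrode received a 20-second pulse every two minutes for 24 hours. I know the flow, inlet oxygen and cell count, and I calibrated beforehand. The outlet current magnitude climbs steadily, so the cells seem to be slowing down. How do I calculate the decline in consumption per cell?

Consumption per cell is flow × (inlet concentration − outlet concentration) / cell count, but your outlet values may be wrong. Pulsing these coated electrodes 720 times can inflate their signal by something like two thirds, even when oxygen has time to recover between readings. That would look just like declining respiration.

First, repeat the air-saturated calibration. An increase points to pulsing drift. An unchanged value does not clear the data, because protein fouling lowers sensitivity and can hide the gain. Avoid subtracting one common trend, since heavily pulsed sensors drift apart.

I would repeat the experiment with fresh sensors and far fewer pulses. Divide your tolerable drift by roughly 0.1% per pulse to get the allowance. A 3% tolerance buys 30 pulses, so hourly readings fit into your day.

That per-pulse figure rests on little evidence. Check it by running at least three sensors on your new schedule for a day in protein-free buffer at fixed oxygen and temperature. Run others hourly in cell-free medium to assess fouling. Then calculate respiration from the repeat.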